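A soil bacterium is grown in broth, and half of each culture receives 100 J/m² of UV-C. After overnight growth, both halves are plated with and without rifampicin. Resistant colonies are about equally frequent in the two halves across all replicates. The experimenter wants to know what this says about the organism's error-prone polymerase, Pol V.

Each induced colony descends from a cell that both mutated and survived. Expected induced mutants therefore equal cells exposed × surviving fraction × induced mutation probability per survivor. Heavy killing can push that product toward zero while regrowth refills the culture. Since even strains with several Pol V operons can be UV-sensitive, this negative says little about the polymerase.

It follows that lower doses must come first. Try 0, 2, 5, 10, 20 and 100 J/m², measuring survival immediately. After dark regrowth, divide each dose's median mutant frequency by the unirradiated median.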